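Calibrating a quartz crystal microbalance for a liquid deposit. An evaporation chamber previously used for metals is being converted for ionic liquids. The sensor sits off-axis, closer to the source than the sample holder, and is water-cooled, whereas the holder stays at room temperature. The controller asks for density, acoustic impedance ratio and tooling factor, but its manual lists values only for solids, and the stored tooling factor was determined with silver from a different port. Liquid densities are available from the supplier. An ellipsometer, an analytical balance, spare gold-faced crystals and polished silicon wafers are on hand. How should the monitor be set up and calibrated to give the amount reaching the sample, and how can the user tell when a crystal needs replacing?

Enter the supplier's density, set the impedance ratio to 1, and measure a new tooling factor. The ratio hardly matters at small loads, but the silver tooling value does not apply to this port.

- Stabilise the cooling water near the holder temperature so that sticking is similar, and let the baseline settle with the source hot.
- Set tooling to 100 percent and deposit onto a weighed wafer at the sample position. On a 100 mm wafer, 100 nm weighs roughly 1 mg. Weigh promptly, use a blank for handling errors, and allow for nonuniformity across the wafer.
- Divide mass by density and exposed area to get equivalent thickness. On most controllers, tooling is 100 times this thickness divided by the indicated value. Repeat at three doses.
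- Use ellipsometry only if the film is continuous, since droplets invalidate a simple layer model.

Thick liquid layers and large droplets do not follow the crystal's motion fully, so the monitor under-reads. Accumulate the weighing dose in short runs on clean crystals, or time it from a rate measured early at steady source temperature.

Change the crystal when the apparent rate falls at constant source temperature, readings become noisy, or activity drops. This can happen while the life indicator still looks healthy. If a fresh crystal restores the rate, loading was responsible.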